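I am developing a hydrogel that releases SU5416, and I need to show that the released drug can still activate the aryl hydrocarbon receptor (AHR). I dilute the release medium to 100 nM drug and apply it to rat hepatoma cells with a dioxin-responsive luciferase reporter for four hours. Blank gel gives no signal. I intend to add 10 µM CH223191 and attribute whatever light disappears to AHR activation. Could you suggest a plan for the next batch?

That subtraction could make fully active drug look inactive. SU5416 works through AHR but mostly evades CH223191 in hepatoma reporters, so expect nearly undiminished light even with a hundredfold excess. Evidence is sparse and inconsistent across labs, so verify this in your rat line. Titrate the antagonist against release medium, fresh SU5416 and 1 nM TCDD. If only TCDD is well blocked, apply both SU5416 preparations to AHR-deficient reporter cells and matched cells that have the receptor. Attribute to AHR the induction that disappears when the receptor is missing.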